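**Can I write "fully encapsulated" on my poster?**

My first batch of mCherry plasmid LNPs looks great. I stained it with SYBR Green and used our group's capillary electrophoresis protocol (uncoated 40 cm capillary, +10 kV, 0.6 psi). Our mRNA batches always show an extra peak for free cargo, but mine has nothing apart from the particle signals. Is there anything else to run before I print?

**Accepted answer**

Yes, because a poorly loaded batch could give that same trace. Unlike free mRNA, free plasmid comes out on top of dye-stained LNPs under your conditions. The missing peak tells you nothing about encapsulation.

Rerun with **electroosmotic flow suppressed and the polarity flipped**. Flush with a dynamic neutral coating for a minute instead of NaOH, refill with 25 mM Tris (pH 8.0) plus 1:10,000 SYBR Green, and use −10 kV with 0.6 psi pushing toward the detector. With a 50 µm bore and 30 cm to the window, plasmid should appear at about 2–3 minutes, and LNPs from about 4 minutes onward.

This isn't widely validated, so add known amounts of plasmid to confirm the peak and learn how little you can detect.

For the poster's number, also measure total DNA after ten minutes in propanol (10–50%, enough for maximal release), staining afterward. Use matrix-matched standards and dilution corrections for both measurements, since DNA glows less inside particles. Percent encapsulated is then 100 × (1 − free/total).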